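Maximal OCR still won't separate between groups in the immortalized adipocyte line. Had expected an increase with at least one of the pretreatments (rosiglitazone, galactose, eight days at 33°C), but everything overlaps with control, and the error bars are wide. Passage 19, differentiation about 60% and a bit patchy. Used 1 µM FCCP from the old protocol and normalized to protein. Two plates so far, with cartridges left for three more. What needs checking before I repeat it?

Check the FCCP dose first, since 1 µM is often too low for adipocytes and could flatten every group. Spend one cartridge titrating 0.5 to 4 µM in control and pretreated cells, with glucose, glutamine and 1 mM pyruvate. Check the raw oxygen traces for depletion too.

Patchy differentiation probably explains the error bars. Thaw an earlier passage, aim for at least 80% differentiation, and image wells for lipid and nuclei, because protein won't correct for undifferentiated cells. Also confirm the assay temperature, as a 37°C run can hide a higher maximum in cool-adapted adipocytes. That could affect your 33°C group, but wouldn't explain the other two.

Use the last two cartridges on independent differentiations, with six or more wells per group and rosiglitazone as the likeliest positive. If the cool group is your priority, run one of those plates at 33°C, controls included. If maxima still overlap, check citrate synthase or OXPHOS blots to see whether the pretreatments changed anything.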